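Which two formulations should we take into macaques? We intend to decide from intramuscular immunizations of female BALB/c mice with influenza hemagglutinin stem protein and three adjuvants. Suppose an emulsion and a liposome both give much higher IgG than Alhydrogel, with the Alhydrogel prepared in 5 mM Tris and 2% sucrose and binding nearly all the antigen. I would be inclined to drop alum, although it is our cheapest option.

That ranking would handicap alum. In these mice, stem protein on alum gives better titers and protection with 140 mM NaCl than without, even though adsorption exceeds 90% either way. Repeat the mouse comparison at a limiting antigen dose, with alum in final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. If both rivals still clearly win, advance them. If alum closes the gap, advance it in the salted buffer alongside the better rival, and check whether that standing holds in macaques.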